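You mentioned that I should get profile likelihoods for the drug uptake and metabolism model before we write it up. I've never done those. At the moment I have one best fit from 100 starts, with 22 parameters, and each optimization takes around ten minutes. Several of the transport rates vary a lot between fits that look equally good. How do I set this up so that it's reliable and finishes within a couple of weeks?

Run the 22 profiles as parallel jobs, each starting from your best fit. For each, fix one parameter slightly away from its optimum, refit the other 21, and keep stepping outward in both directions, starting each refit from the previous solution. Both pyPESTO and Data2Dynamics automate this.

First check that several of your 100 starts reached the same best objective, and that it is a proper likelihood with realistic measurement errors. Work in log parameters, with adaptive steps beginning around 0.05 to 0.1 log10 units. The 95% interval ends where twice the negative log-likelihood has risen by 3.84 (1.92 for the negative log-likelihood itself). Stop just beyond that, or at a generous bound.

At 20 to 40 points per parameter and ten minutes each, you need three to six days on one core, or under a day on eight. Try one transport rate first to check the setup.

Use the second week to rerun jumps and threshold crossings from your other good fits, because stalled refits make intervals falsely narrow. If a profile finds a better optimum, recenter on it.

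Expect some transport profiles to be flat on one or both sides. Report those as unidentifiable or as one-sided limits, and plot the other parameters along them, since a ratio such as influx to efflux may still be well determined.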